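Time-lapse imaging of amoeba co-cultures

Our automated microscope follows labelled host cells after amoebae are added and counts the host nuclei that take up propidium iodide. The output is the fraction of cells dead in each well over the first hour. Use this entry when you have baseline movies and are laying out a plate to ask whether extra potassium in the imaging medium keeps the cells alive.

1. Give KCl, NaCl and choline chloride six twofold doses each, ending at 50 mM added. That top dose alone can mislead, because the controls may also prevent most deaths.
2. Add a potassium-matched sulfate series to separate cation from anion effects.
3. Image amoeba-free partners for background subtraction, and unsupplemented co-cultures to define 100% killing.
4. Fit one-hour death against added cation to obtain each half-inhibitory concentration. Call protection selective when both potassium salts act at similar concentrations, reliably lower than either control, even if all the top-dose movies look identical.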